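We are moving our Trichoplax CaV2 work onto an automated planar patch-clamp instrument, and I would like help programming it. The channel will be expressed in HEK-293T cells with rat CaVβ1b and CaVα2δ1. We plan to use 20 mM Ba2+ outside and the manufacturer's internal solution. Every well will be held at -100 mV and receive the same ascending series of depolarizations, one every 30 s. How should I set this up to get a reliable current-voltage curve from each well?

Run a small pilot before committing a plate. In whole-cell recordings from HEK-293T cells, this channel is stable in Ca2+, but its Ba2+ peaks shrink with successive pulses, even 60 s apart. An ascending series would then mix the effect of voltage with that of sweep order, and averaging wells would preserve the distortion.

A 50 ms prepulse to -200 mV stops the decline in a Mg2+-free, 20 mM Ba2+ bath with 0.5 mM internal EDTA. Its success with other solutions isn't established, so check it with yours.

1. Use only a few wells, because -200 mV can damage seals.
2. From -100 mV, repeat a step to +10 mV every 30 s.
3. Run that protocol with and without the prepulse immediately before every step.
4. Plot peak amplitude against pulse number for each version.

Judge the result by steadiness, since the stabilized current should be smaller than the first response without a prepulse. If plain steps already give level peaks, keep them. If they fade and the prepulse removes the decline, program it into every sweep for all wells.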